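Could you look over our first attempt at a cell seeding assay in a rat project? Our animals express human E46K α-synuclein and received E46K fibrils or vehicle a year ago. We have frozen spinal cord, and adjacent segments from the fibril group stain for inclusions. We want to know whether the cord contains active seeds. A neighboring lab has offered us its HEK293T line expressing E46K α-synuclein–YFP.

Accept that line, but also make one expressing full-length E46K,A53T α-synuclein–YFP. A matching sequence alone can miss tissue seeds completely, perhaps because cell division outruns slow aggregates. Adding A53T speeds aggregation while retaining the matching residue. Support for this comes from limited mouse brain work, so pilot both lines on your inclusion-positive rat cord. After about four days, divide aggregate fluorescence by cell count and compare each line with its own vehicle-cord baseline. Keep whichever separates the groups better. If neither responds, try other reporters before calling the cord seed-free.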